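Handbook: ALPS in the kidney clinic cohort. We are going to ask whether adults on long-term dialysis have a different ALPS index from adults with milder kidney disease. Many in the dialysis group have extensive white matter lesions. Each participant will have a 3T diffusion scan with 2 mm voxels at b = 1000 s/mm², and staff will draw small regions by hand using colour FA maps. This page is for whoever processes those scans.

In healthy ageing, ordinary colour-guided placement gives an index about 0.1 above placement that avoids very unequal radial diffusion, with little change in FA. Whether this carries over to heavily lesioned white matter is unknown, so check it in this cohort.

1. Fit the tensors and keep all three eigenvalues. Hue and FA alone will not show which voxels need attention.
2. Copy the colour FA map and turn a voxel black if its middle eigenvalue is more than 1.8 times its smallest (λ2/λ3 > 1.8). This marks strongly unequal radial diffusion, for which left–right crossing fibres are one possible source.
3. Remove group labels, so that expectations cannot guide placement.
4. Working level with the lateral ventricle body, draw a 2 × 2 voxel region in the blue projection tract and another in the green association tract of each hemisphere. Do so on the original, then on the copy while avoiding black. Two placements show how much the result depends on voxel choice.
5. Work out ALPS = (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) for both, where x is left–right.
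6. Count black voxels within the original regions for each clinical group. Keep the counts separate, because any drop on masking need not be equal between groups and so may not cancel. If both groups have almost none, use the original regions and stop here.
7. Otherwise, report both indices and fit a multi-fibre model to a few scans, at higher b if obtainable. A fall after masking does not itself identify crossings, since λ2/λ3 measures nearly the same thing as ALPS in these tracts.
8. Lead with the masked index if the model places left–right fibres mainly in the black voxels. If it does not, or no model can be fitted, lead with the original and give the masked comparison as a sensitivity analysis.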